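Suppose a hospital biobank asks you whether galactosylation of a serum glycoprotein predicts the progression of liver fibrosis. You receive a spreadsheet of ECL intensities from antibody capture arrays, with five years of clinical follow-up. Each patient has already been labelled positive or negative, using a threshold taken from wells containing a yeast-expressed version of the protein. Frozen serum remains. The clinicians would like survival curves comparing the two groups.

These numbers arise when an antibody holds the protein on a spot and a labelled lectin sticks to whatever it can bind there. We read ECL as galactose, yet ECL, GSL-1 and EEL can bind yeast protein showing only high-mannose glycans. For ECL and GSL-1, that signal can exceed a galactosylated form's. Your threshold may therefore have put true positives in the negative group, and both survival curves would inherit the error.

So begin by comparing the yeast wells with buffer-only spots. You have to look, because findings vary between laboratories and mannose cross-reactivity is only a plausible explanation.

If those wells are high, return to the serum. Run β1-4-galactosidase digests beside mock digests, confirm removal independently, and establish equal capture at an input below saturation. Once the digested replicates read near buffer, take their mean plus three standard deviations as the threshold. Count a patient as positive only when the signal exceeds it and falls on digestion. Add microvirin to identify mannose-rich samples, whose ECL signal alone is ambiguous. Then relabel the patients and draw your curves.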